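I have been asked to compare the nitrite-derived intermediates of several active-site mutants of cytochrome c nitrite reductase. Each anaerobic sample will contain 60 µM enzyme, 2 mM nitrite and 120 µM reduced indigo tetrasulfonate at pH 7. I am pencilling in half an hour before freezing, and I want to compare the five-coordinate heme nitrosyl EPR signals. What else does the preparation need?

Freezing that early could cost me half the signal or more. In at least one such mutant, an NO donor and another hour double or triple the nitrosyl signal, bringing occupancy to about full. A weak spectrum could therefore reflect my preparation as much as the mutation. Some other variants give similar spectra with this treatment, so it is a sensible default for mine. At 30 minutes I will add 30 equivalents of the donor DEANO (1.8 mM) to every sample, keep them anaerobic for 60 more minutes, and then freeze.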